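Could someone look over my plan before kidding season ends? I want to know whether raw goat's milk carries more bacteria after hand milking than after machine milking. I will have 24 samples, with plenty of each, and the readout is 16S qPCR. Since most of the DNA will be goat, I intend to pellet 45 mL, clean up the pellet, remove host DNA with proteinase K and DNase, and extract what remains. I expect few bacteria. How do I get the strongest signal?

Put EDTA into the milk before it ever enters the centrifuge. For each 45 mL, mix in 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE, giving 30 mM. Then spin at 13,000 × g for 20 minutes at 4 °C, remove the fat and supernatant, and continue with your host depletion.

As planned, your first spin would pack casein and bacteria into a clot. A brief EDTA cleanup afterward is no substitute, even if you calculate that there is enough chelator. Leftover casein probably hampers the proteinase K. In cow's milk, expect that order to cost nearly two cycles, or three- to fourfold in signal.

The evidence is thin and does not cover goats, so check it first. Split one milk into replicate aliquots, add EDTA before or after spinning, and compare Ct values, including blanks and template dilutions to reveal inhibition. Then use one order for all 24 samples. Otherwise a difference in preparation could pass for an effect of hand milking.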